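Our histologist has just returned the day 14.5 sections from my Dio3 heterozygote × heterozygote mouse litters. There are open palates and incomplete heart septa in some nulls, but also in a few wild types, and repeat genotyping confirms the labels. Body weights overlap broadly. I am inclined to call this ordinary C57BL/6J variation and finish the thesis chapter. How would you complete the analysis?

Hold off on calling it strain variation, because you have not yet measured the strain's baseline. Dio3 limits thyroid hormone exposure in the uterus and placenta, and all your wild types came from mutant mothers. Their defects could be part of the phenotype.

First, set up wild-type × wild-type matings beside a new batch of intercrosses. Draw breeders from the same colony, with comparable ages and parity. Collect both crosses on day 14.5 and near term.

Next, have the slides read blind, keeping the three intercross genotypes apart from the new controls. Subtract the wild-type littermate value from the null value for the effect of fetal genotype. Subtract the new control value from the wild-type littermate value for the effect of the cross. These add up to the full abnormality.

Fit the ages separately, including cross, genotype, sex and litter size, with litter random. Power between crosses depends chiefly on the number of dams.

Finally, plot defects against weight and see whether they persist near term, since small fetuses may simply close late. If the wild-type groups differ, check mating times and litter sizes and show both baselines. A hormonal cause would still need testing.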